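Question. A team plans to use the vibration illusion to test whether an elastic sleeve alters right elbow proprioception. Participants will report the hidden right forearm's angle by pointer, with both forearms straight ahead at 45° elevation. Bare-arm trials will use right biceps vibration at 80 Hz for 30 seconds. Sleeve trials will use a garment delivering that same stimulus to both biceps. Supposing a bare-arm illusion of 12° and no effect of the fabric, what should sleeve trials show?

Model answer. The conditions differ in what happens to a limb that nobody is asked about, and that limb lies parallel to the one under test. A response can concern a single limb while the perception behind it draws on two. The likely reason is that, for aligned limbs, the brain supplements each one's own signal with the disparity between them.

In bare-arm trials, only the right biceps spindles are driven, so the disparity is large. The garment drives both sides and diminishes it. This predicts a smaller illusion, although the amount has to be known from experience: roughly 2–3°, on evidence limited to young men. Sleeve trials should thus show about 9–10° of extension. The team could wrongly announce that an inert sleeve makes people a fifth less susceptible to the illusion.

The pointer does not isolate the right arm, so left-arm stimulation must be matched across conditions. The simplest repair is to disconnect the garment's left vibrator. If it cannot be disconnected, vibrate both biceps in the bare-arm trials too. To bring those values close to the right arm's own, rotate the left forearm outward by about 90° at the same elevation throughout, which cuts its influence to around half a degree. An inert sleeve should then give the same illusion as a bare arm.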